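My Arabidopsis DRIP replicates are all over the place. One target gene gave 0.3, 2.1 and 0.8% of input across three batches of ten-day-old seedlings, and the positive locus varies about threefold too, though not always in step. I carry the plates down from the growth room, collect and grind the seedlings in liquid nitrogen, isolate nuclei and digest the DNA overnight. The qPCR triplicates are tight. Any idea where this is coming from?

My first suspect is what happens before freezing. Carrying plates changes light and temperature and jostles the seedlings, all of which can alter transcription within minutes. Time of day matters too, and both would explain loci varying out of step. Take the nitrogen to the growth room and freeze each plate's seedlings within a minute, at a fixed time after lights-on. Keep sowing density and shelf position consistent.

Next is uneven digestion, since fragment size affects each locus differently. Run each digest on a gel and check cutting by qPCR across a nearby restriction site. If it is incomplete, repurify and digest again.

Third is variable hybrid loss or IP recovery, which would tend to move loci together. Keep the powder frozen and the nuclei isolation cold and brief, leave out RNase A, and use the same fluorometrically measured DNA amount and antibody lot. Tight triplicates only vouch for the qPCR.

To separate these, freeze three batches in the growth room, split one batch's powder three ways, and process all five samples together with RNase H controls. If the splits disagree, it's the prep. If only the batches disagree, it's growth or harvest, so save some powder to check the target's RNA. Should the prep stay noisy, spike a fixed amount of synthetic hybrid into each digest before the IP to correct for recovery.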